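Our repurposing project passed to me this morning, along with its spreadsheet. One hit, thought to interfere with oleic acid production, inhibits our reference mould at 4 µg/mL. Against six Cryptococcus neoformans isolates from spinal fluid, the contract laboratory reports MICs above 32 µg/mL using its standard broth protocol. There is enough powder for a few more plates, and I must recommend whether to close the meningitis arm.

The best use of that powder is to change the gas. Standard testing uses room air, and this yeast can ignore such an inhibitor there yet respond at the 5% CO2 it meets in a patient. Another identical run would preserve that blind spot.

For each isolate, I will split one inoculum between matching dilution plates in MOPS-buffered RPMI without fatty acid supplements. One goes into air and the other into 5% CO2 for 72 hours. Our cell culture incubator must come down from 37°C so that both run at 35°C. CO2 slows some isolates, so clear wells count only if the neighbouring untreated wells grow properly and the pH holds.

Then I divide the MIC in air by the MIC in CO2. An off-scale air reading makes that a lower bound, and I want at least fourfold on repetition. If CO2 brings the MIC near 4 µg/mL, I will recommend continuing. Inactivity in both would support closure. This effect rests on few compounds, and even a good result would leave efficacy in meningitis untested.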